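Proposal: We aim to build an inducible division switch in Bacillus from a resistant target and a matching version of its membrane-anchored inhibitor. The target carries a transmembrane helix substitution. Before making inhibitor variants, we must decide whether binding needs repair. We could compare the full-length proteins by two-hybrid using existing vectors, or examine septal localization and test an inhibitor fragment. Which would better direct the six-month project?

Review: The whole design will branch on whether one assay detects a difference. When intact proteins are tested away from their usual context, a serious local defect may produce no visible difference at all. Overexpression and additional contacts are possible explanations, but neither is established.

This target and inhibitor are vulnerable to exactly that mismatch. A helix substitution can prevent recruitment to the septum while the full-length two-hybrid looks like wild type. The first route could persuade you that binding needs no repair, and you would spend six months trying to strengthen an inhibitor that is in the wrong place.

Take the second route. Make the resistant allele the sole copy, at its native locus, and compare the share of marked division rings holding fluorescent inhibitor with that in wild type. The fusion must be undegraded and present in similar amounts. For the binding test, choose the fragment by localization, even if it inhibits nothing. Here that means the transmembrane segment, run beside the full-length inhibitor. If localization disappears and segment binding falls, direct the project at restoring recruitment.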